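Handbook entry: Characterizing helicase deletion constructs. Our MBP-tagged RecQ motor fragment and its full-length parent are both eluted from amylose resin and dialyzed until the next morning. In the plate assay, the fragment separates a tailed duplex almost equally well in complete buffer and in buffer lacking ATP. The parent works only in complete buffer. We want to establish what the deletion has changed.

1. Redialyze some fragment, because cores may retain nucleotide overnight even when their parent does not.
2. Compare both constructs' A260/A280 against dialysis buffer. Values near 1 suggest nucleotide or nucleic acid, so continue until about 0.6.
3. Assay equal concentrations of original and redialyzed fragment, with and without ATP. Precedents are few, so this test decides. A new ATP requirement supports carryover, while complete inactivity suggests damage.
4. Pursue nucleases or passive melting if activity without ATP survives, since leftover fuel is then less likely.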